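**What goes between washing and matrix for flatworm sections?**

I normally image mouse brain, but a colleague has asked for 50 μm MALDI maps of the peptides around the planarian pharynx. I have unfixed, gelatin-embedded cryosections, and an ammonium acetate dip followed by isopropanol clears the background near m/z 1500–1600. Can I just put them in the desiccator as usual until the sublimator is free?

Your maps arise from a laser sampling dried tissue spot by spot, so any breaks become part of the picture, even at 50 μm. Washed planarian sections can break up in a desiccator or under nitrogen, probably from surface tension.

Borrow a critical point dryer instead. Load the sections wet, covered in isopropanol, and flush with liquid CO₂ until no alcohol remains. Give them 4 min above 31 °C and 1200 psi, then vent slowly with the heat on. Expect fewer cracks, with peptides still in place. Evidence is limited, so examine the pharynx under a microscope before coating.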